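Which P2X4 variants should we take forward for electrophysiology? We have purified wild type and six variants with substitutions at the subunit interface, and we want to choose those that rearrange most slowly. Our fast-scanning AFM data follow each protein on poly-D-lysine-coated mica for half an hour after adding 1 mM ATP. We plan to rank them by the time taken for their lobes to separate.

Repeat the measurement with weaker attachment before ranking anything. P2X4 can rearrange within seconds, whereas polylysine can stretch its response to minutes. Your ranking might reflect how tightly each variant sticks.

1. Replace the coating, since this matters most. Incubate freshly cleaved, bare mica under 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature.
2. Rinse into 25 mM Tris-HCl, pH 7.4, 137 mM NaCl and 2.7 mM KCl. Leave out calcium, which can prevent the wider separation.
3. Let protein adsorb for about 30 minutes, then rinse gently. Adjust dilution and rinsing to leave at least ten separated particles per field.
4. Add 200 µM caged ATP in imaging buffer, shielded from light. Calibrate photolysis so that every variant receives the same known dose.
5. Capture a baseline and uncage during scanning. Begin at two frames per second, and speed up only if noise allows.
6. Allow the particles to wander. Find them in each frame, align them and average about ten at each time after uncaging. This restores detail without pinning them down.
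7. Examine individual particles and unsymmetrized averages. Lobes from one receptor should move together. Selecting only lobed particles or enforcing threefold symmetry can inflate the response.
8. Run UV without caged ATP, confirm reversal on washout, and compare with receptors in a supported bilayer. Expect most wild-type particles, though not all, to respond. Use bilayers throughout if variants detach or need lipids.
9. Rank variants by time to half their final change in lobe spacing, reporting responding fractions alongside. Treat changes completed within one frame as unresolved.

The coating may restrain subunits or sequester ATP, but neither the mechanism nor the separate benefit of KCl is established. Check by imaging wild type on both surfaces at identical pH and with identical ATP delivery. Lobe separation alone does not demonstrate pore dilation.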